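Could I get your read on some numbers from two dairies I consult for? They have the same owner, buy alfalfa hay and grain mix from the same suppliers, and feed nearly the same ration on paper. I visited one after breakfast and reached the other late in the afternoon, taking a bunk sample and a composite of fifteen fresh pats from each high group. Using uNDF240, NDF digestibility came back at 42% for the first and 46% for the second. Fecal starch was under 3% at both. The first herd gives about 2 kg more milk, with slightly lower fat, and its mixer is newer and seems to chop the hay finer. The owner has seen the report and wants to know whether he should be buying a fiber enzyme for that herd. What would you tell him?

I'd tell him not to buy an enzyme on these numbers, because they don't establish that the herds differ. One was sampled in the morning and the other late in the afternoon. On a dry ration fed once each morning, fecal uNDF, and the digestibility calculated from it, tends to be lowest in the first four hours after feeding and highest around 12 hours. If that's how they feed, your route could explain much of the gap, though the pattern may differ in group pens or with extra feedings. Fifteen pats average out the cows, but they all share the same hour. The bunk samples aren't comparable either, since one was probably fresh and the other picked over. An error of about one percentage unit in ration uNDF could by itself produce a gap this size.

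If some of the difference is real, my best bet is faster passage in the first herd. Cows giving 2 kg more milk usually eat more, and finer hay encourages that, so they digest a little less of each kilogram while producing more. The slightly lower fat could be dilution or a little less effective fiber. Neither 42 nor 46% is alarming on alfalfa, and fecal starch under 3% says the grain is being used well.

To settle it, sample both farms in the same week for three days. Take TMR from five to ten spots along the bunk right at delivery, and collect fresh pats at the same times relative to feeding, ideally three or four spread over the day, including feed delivery and 12 hours later to catch the likely low and high. Freeze them, make one feed and one fecal composite per farm per day, and submit them together, so you can see whether the gap exceeds daily variation. While there, run a Penn State separator on fresh feed and refusals, and compare intake, days in milk and energy-corrected milk.

If the gap holds and the first ration is clearly finer, shorten the hay processing time and watch milk fat for three weeks, which costs nothing. If he still wants an enzyme, responses are inconsistent, so have him try it in alternating monthly periods, with the other dairy as a reference, and judge it on income over feed cost.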